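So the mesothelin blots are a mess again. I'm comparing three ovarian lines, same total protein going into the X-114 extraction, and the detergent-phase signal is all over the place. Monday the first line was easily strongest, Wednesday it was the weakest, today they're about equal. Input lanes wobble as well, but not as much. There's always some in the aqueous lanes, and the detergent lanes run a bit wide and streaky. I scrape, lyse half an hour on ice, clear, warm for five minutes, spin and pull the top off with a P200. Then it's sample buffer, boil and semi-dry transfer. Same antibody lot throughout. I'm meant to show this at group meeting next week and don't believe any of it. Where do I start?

Start with the phase split, since variable recovery and excess X-114 in the lanes are the likeliest culprits. Some aqueous mesothelin is normal.

- Warm at 37°C for 10 minutes and spin at about 13,000 g for 10 minutes at 30°C or so, never chilled. Leave the interface, then wash the detergent phase with cold buffer and split again.
- Acetone-precipitate both phases to remove detergent, and load equal proportions.
- Normalise inputs to a total protein stain. If it is patchy, try wet transfer. If it is even but mesothelin varies, match confluence and time since feeding.

First, split one lysate three ways and run everything on one gel. Disagreement means handling, while agreement points to cultures, lysis or blot differences. For group meeting, show that test and the inputs, without ranking the lines yet.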